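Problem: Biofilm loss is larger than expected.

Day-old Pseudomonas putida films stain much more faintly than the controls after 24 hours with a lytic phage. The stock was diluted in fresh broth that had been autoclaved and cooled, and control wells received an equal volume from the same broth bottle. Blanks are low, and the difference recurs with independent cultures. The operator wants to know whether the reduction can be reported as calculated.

Possible cause: Removal is overstated when something has increased the biomass in the control wells. Heat-inactivated phage stock can do this, making treated films look depleted even if they have hardly changed. Not every laboratory finds such an effect, so whenever heated stock is used, test it as a separate treatment alongside medium-only wells.

Diagnosis: Look at what went into the controls. In this case it was plain broth, matched in volume to the treatment. Although the broth was autoclaved, it never contained phage or lysed host cells. No inactivated stock entered the assay, and the baseline is already the appropriate one.

Action: Keep the standard analysis. Subtract the blank, average the replicate wells, and calculate percent reduction as 100 × (1 − treated/control) for each independent culture. Report the mean and spread together with the exposure time. There is no need to correct the values or repeat the plates with an extra control. Describe the result as a reduction in attached biomass caused by the phage preparation, since crystal violet does not count living cells.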